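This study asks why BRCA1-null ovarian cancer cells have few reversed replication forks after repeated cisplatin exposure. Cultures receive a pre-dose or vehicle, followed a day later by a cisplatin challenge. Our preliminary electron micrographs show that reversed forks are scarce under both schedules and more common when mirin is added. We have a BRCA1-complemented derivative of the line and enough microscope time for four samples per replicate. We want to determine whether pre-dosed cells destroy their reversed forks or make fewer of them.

The four microscopy samples will be null and complemented cells, each given the challenge alone or the pre-dose plus challenge, all without mirin. Complemented cells protect reversed forks, so a decline there points to reduced formation. They also adapt more weakly, so we will replicate enough to detect a drop of about a third.

Crossing pre-dose with mirin would leave the question open. A pre-dose can raise PRIMPOL repriming, which competes with reversal and leaves gaps. Mirin inhibits MRE11, which acts on that pathway too, and it may redirect forks toward reversal. Rescue could therefore occur whether reversed forks were destroyed or seldom made.

Degradation will be measured separately on DNA fibers under matching treatments, with and without mirin. We will label with IdU for 20 minutes, then CldU plus cisplatin for 60 minutes, and measure IdU tracts on two-color fibers. Null cells given only the challenge are the positive control and should show roughly 30% shortening that mirin prevents.

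Every microscopy sample will be scored for internal single-stranded gaps on daughter arms, excluding those at the junction, with confirmation by S1 nuclease shortening of fibers. We will also rescore the preliminary images, since fewer gapped forks under mirin would show that it does more than protect regressed arms.

To test the cause, we will deplete PRIMPOL in pre-dosed null cells and overexpress it in complemented cells. If repriming is responsible, depletion should restore degradation, while overexpression should increase gaps and reduce reversal.

We will infer degradation where low reversal accompanies shortened tracts and mirin rescues both. We will infer suppressed formation where tracts are intact, gaps increase and complemented cells also lose reversal, regardless of mirin rescue. Intact tracts exclude only extensive degradation, and redirection by mirin remains a hypothesis drawn from few cell lines.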